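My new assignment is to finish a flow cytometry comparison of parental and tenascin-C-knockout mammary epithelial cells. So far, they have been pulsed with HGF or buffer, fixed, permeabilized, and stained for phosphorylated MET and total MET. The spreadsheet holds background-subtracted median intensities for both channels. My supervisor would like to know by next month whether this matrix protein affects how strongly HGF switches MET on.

My first instinct is to divide one channel by the other. But permeabilization lets the antibody count internal MET, which HGF never encountered. If the knockout keeps less MET outside yet activates it harder, both channels could look normal.

So I need a surface measurement in every run. I'll stain intact, chilled cells from parallel wells with an antibody to the extracellular domain and gate out dead cells. Those wells must get no HGF, because it triggers internalization. I'll detach without trypsin to protect the epitope, and check that an unrelated surface marker holds steady.

For each run, I'll set parental values to one for buffer-subtracted phospho/total (R), total MET (T) and surface MET (S). Then R × T/S estimates phosphorylation per surface receptor. I'll average afterward and hand over R and S with it, since overall phosphorylation may be what the cell acts on.

I shouldn't presume a shift, as the precedent is thin and involves another receptor. If one appears, I'll put tenascin-C back and see whether surface level and activation both recover. Even that wouldn't prove direct regulation.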